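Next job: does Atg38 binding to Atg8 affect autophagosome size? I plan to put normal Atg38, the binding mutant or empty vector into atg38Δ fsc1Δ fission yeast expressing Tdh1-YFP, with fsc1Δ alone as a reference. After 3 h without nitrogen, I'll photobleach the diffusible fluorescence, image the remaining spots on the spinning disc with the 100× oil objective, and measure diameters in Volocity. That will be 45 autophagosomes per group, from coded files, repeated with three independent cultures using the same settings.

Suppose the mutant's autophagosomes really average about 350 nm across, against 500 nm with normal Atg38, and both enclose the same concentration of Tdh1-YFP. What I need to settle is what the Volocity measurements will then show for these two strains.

The first thing to weigh is blur, since your objects are not much larger than the microscope's point spread function, roughly 230 to 270 nm wide for YFP with a high-aperture objective. Identical optics do not make that error cancel, because blur broadens small objects proportionally more. It would hide the difference if both populations were well below that width, but 350 and 500 nm are above it. Treating them as filled spheres, I would roughly estimate half-maximum widths of 310 to 350 nm and 390 to 450 nm. That gap should be detectable with 45 objects per group and adequate pixel sampling.

Brightness also differs despite equal concentration. A mutant autophagosome holds about a third as much YFP, since 0.7 cubed is 0.34, although its peak intensity falls less than that. A fixed intensity threshold will cut relatively further into these dimmer spots, tending to enlarge the difference. Losing the faintest spots after bleaching would work the other way, but you would have to miss much of the mutant population to erase the gap. That is unlikely if the spots stand clearly above background.

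You should therefore see smaller, dimmer spots in the mutant than with normal Atg38. By half-maximum width, expect them to be roughly 15 to 25% smaller, against the true 30%, with the exact figures depending on how Volocity defines the edge. Your comparison will give the right direction. Report the values as apparent diameters, preferably using background-subtracted widths at each spot's own half maximum.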